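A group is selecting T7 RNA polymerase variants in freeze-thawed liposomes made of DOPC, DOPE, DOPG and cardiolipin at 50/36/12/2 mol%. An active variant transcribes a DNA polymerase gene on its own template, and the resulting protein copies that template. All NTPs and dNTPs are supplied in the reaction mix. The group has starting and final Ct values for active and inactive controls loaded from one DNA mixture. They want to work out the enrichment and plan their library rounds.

Load the DNA sparsely enough that most occupied liposomes hold one template. The reason follows from asking how an inactive gene could benefit from an active one.

One route is between liposomes. When replication depends on a small product of the selected enzyme, such as a nucleotide, that product can feed neighbors despite its charge. Such selections call for about 30 mol% cholesterol and a mixing test with separately loaded populations. Here, every nucleotide is supplied, and an active variant provides a long RNA and a protein. Both stay behind an intact bilayer, so the group can keep its membrane and interpret its premixed controls normally.

The remaining route is a shared liposome, which leads to the usual procedure.

1. Estimate mean occupancy as λ = cVN_A, where c is molar DNA concentration, V is liposome volume in liters and N_A is Avogadro's number. With random loading, the chance that a template has a companion is 1 − exp(−λ). At λ = 0.1, that is about one in ten. Liposome sizes vary, so treat this as a guide.

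2. Incubate with DNase outside, so that only enclosed templates count. Inactivate it before releasing DNA from the starting and final samples.

3. Convert the template-specific Ct values. If each cycle multiplies DNA by E, the amount in a sample is proportional to E^(−Ct). Dividing final by initial gives A = E^(Ct_start − Ct_end).

4. Divide A_active by A_inactive to obtain the enrichment S, and check that replicates agree. If S is poor and occupancy is high, dilute the DNA further while keeping enough to recover.

5. Project the rounds. Each multiplies the active-to-inactive ratio by roughly S, so an initial ratio R becomes about R × S^n after n rounds.

The group can calculate S from the data in hand and proceed with its present lipids.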